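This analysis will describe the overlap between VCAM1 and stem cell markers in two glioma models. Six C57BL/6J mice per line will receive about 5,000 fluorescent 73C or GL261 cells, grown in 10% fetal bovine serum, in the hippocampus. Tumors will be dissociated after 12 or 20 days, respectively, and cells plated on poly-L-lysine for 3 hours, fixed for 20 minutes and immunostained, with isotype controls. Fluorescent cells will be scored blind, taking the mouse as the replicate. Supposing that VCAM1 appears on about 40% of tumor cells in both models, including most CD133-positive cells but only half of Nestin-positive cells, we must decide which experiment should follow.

If this result proved misleading despite clean isotype controls, the likeliest source would be dissociation and plating. Proteases can remove surface VCAM1 and CD133, and attachment selects among cells. This could shift the percentages, but creating the overlap would require preferential loss of CD133-positive, VCAM1-negative cells or strong joint induction within three hours. Neither seems likely, and staining a few intact sections would check it.

Serum culture or injection injury could also induce VCAM1. However, after 12 to 20 days, the scored cells have divided repeatedly in the brain and the acute wound response has largely subsided. Lasting culture adaptation limits extrapolation to spontaneous gliomas, but does not invalidate a description of these two models.

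The overlap can therefore be accepted. Against a 40% baseline, VCAM1 is enriched among CD133-positive cells but only slightly among Nestin-positive cells, as expected if Nestin marks a broader population. Whether VCAM1 identifies functional stem cells remains open.

The next experiment should sort fluorescent tumor cells into VCAM1-positive and VCAM1-negative fractions, subdivided by CD133 where numbers allow, and compare tumor initiation by limiting-dilution orthotopic transplantation. Gentle dissociation, matched viability and a non-blocking sorting antibody would keep that comparison fair.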